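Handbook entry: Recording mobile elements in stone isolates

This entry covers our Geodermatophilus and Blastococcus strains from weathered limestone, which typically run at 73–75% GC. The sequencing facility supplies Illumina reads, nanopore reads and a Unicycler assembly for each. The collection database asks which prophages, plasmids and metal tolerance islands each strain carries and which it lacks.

1. Reassemble from nanopore reads only, using Canu. The supplied assembly rests on an Illumina graph and can omit entire islands that those reads cover poorly.
2. Repeat on read subsets until size and contiguity plateau, because GC-rich genomes may need around 70×.
3. Correct indels with Illumina reads and Pilon, since they disrupt gene calls. This adds little with R10.4 reads at about 40× or more.
4. Align the assemblies, discount contaminants and duplicated ends, and record (long-read length − hybrid length) / hybrid length. Omissions can exceed a tenth of genomes like ours, though hybrids at 30–68% GC can be nearly complete. Findings vary among labs, so check every strain.
5. Annotate both and match elements by nucleotide sequence. Frameshifts conceal protein matches, and small plasmids sometimes survive only in the hybrid.
6. Map raw long reads to a genome carrying each missing element, because this bypasses assembly. Coverage across the element indicates presence.
7. Enter "absent" only when raw reads and the long-read assembly agree. Otherwise enter "not detected in this assembly" with the method, so that users see the uncertainty.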